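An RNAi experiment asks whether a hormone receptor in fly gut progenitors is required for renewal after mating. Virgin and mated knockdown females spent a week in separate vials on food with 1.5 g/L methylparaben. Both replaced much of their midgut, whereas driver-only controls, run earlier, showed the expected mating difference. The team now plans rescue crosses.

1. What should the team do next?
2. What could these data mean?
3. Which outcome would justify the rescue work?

**Answer 1.** Inspect virgin vials daily for microbial slime, and secure a clean baseline before starting the crosses. If film appears, double methylparaben to about 3 g/L for every group, equalise solvent, and supply fresh vials every one or two days. This dose is a rule of thumb, so check that film disappears without harming survival or laying. Record surfaces, exclude slimy vials under a rule fixed beforehand, and report each group's exclusions.

**Answer 2.** The knockdown may still respond to mating. Unstressed virgins replace few enterocytes in a week, so these values are suspiciously high. Slime, probably favoured by the absence of larvae, can stimulate stem cells until virgins match mated flies. Earlier controls cannot show what grew in these vials.

**Answer 3.** Test both genotypes together on the original and revised regimens, with vials as replicates. If knockdown virgins fall and the mating difference returns, the apparent requirement probably reflected husbandry. Proceed if, on clean food and with mating confirmed, controls respond while the knockdown's confidence interval excludes a meaningful increase.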